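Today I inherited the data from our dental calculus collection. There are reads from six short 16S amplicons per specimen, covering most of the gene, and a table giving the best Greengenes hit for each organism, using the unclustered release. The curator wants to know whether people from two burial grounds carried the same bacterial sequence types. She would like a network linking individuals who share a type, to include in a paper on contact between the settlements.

Every link will depend on what a shared identifier means. Even with this much coverage, I should expect only about 40% of database entries to be unique. The rest mostly have neighbours that differ only where we did not read. A best-hit table hides those ties, so it could join people carrying different sequences or separate people carrying the same one.

That percentage is a rough guide from one panel, and oral organisms may differ. I need our own groups first. I will run our primers against the full database, allowing about two mismatches each, retain the sequenced bases without primers, and group entries identical across all regions, with failed amplification coded separately.

Next I will sort reads by primer and fit one maximum-likelihood abundance vector per specimen, reporting indistinguishable entries together. For each organism I will calculate exp(−Σ q ln q), where q holds its candidates' normalised frequencies. Even a hundredfold fall from the single-region value can leave many candidates.

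I will build the network from shared groups and mark which have just one member. The caption must explain that sharing a larger group does not establish an identical gene, and that even identical genes do not prove contact.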